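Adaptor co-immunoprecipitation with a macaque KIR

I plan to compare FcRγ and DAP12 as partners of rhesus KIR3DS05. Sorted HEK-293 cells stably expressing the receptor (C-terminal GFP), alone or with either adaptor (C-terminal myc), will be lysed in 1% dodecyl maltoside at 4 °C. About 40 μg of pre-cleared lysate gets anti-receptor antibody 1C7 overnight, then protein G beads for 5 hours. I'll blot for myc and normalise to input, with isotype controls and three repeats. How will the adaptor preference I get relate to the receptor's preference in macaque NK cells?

A clear preference in your assay should match the preference in macaque NK cells, and I would expect it to favour FcRγ. The size of the difference will be specific to your cells and lysis conditions.

These receptors select their adaptors mainly through contacts between transmembrane helices, made during assembly in the endoplasmic reticulum. A basic residue in the receptor pairs with aspartates in the adaptor dimer. Macaque activating KIRs have an arginine placed like that of KIR2DL4, which uses FcRγ, whereas the DAP12-binding human KIRs have a central lysine.

Could the tags or the HEK-293 background change that choice? They would have to disturb those contacts for one adaptor in particular, or the pairing would have to require an NK-specific component. Your tags are on the cytoplasmic ends, away from the interface, and both adaptors carry the same one. The helices can assemble without other immune proteins, and the transmembrane sequences of these adaptors are highly conserved between humans and macaques. Overexpression may produce a faint band with the less favoured partner, but it is unlikely to reverse a strong preference measured against input. Dodecyl maltoside is also mild enough that such complexes generally survive.

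If FcRγ is consistently enriched over the isotype control across your three repeats, while DAP12 is present in the input but barely recovered, you can reasonably take FcRγ as the receptor's preferred partner in NK cells, which normally express both.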